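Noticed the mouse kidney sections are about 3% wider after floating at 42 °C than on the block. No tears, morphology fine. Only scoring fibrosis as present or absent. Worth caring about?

No, carry on as you are. Paraffin sections normally spread a little on the water bath, and 3% won't change whether fibrosis is present or absent. With intact morphology, 42 °C is doing its job, so just keep the temperature and floating time roughly consistent.

It would only deserve attention if you later measured absolute lengths or areas, since 3% in both directions adds about 6% to area. Even then, percentage fibrotic area would be essentially unaffected by uniform spreading.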